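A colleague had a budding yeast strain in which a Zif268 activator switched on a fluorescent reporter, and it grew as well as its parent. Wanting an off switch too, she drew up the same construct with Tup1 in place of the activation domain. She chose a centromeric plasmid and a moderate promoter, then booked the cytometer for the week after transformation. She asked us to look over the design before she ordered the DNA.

Healthy growth with an activator does not show that yeast will tolerate the same DNA-binding domain in a repressor. The nine-base Zif268 site is expected by chance dozens of times in the genome, and silencing just one essential gene could stall growth. Fused to Tup1 or the Sin3 C-terminus, Zif268 can leave no pickable colonies after a week, even with her modest expression and low copy number.

She should therefore change the DNA-binding domain before ordering. TetR recognises a 19-base operator and carries these same repression domains with normal colony growth. We recommend TetR, a linker with an SV40 nuclear localisation signal, and Tup1, in that order, expressed from the HAC1 promoter. The reporter promoter needs four tet operators, and its output without repressor becomes her baseline. She should inspect single-cell fluorescence and confirm that 50 µM tetracycline restores expression.

The growth evidence is limited and qualitative, and stray binding is an inferred explanation. If she still wants Zif268, she should transform both versions in parallel and see colonies before booking measurements.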